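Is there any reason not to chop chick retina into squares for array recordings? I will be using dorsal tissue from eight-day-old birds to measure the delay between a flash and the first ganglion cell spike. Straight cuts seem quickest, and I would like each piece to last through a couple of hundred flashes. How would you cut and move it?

I would round off every corner. Hands-on experience with chick retina is that corners tend to launch spreading depression, which can suppress flash responses across your piece in a minute or two.

Cut a fold-free piece 2–3 mm wide, ferry it on a spoon and snip off forceps damage in the chamber, since slight injury triggers waves. Rounding alone isn't a proven improvement, but this approach is workable. Keep an eye out for an advancing milky front, and start measuring latencies once the responses are stable.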